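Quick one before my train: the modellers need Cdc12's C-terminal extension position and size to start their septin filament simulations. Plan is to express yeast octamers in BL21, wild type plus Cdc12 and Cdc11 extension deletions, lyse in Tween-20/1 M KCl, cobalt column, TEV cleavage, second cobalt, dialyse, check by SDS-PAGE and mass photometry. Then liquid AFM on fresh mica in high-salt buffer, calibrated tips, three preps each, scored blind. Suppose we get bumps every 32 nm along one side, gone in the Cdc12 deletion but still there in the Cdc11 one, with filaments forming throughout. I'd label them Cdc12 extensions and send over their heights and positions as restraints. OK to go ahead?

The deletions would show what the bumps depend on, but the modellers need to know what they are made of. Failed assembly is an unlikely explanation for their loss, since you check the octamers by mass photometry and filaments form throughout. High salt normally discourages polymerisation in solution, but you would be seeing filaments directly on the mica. Three blind-scored preps also make tip artefacts unlikely. But would any of these controls look different if the extension were simply holding something else? They would not, because bound material repeats wherever its binding site repeats and is lost when that site is deleted. For a membrane-binding protein made in bacteria, lipid is one candidate. Salt does not break hydrophobic contacts, and a protein stain would miss it, although I might expect Tween and two columns to clear it.

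Argument alone cannot say whether they do. What has been reported experimentally for yeast septins is that lipid-like material comes through this kind of purification, and sits on filaments as clusters at the octamer repeat that depend on Cdc12's extension and sometimes fuse. The evidence is from imaging and deletions only, but it fits your supposed result as well as the protein reading does. The simulations could end up with a lipid cluster's size and position built in as a domain.

Make the preps, but do not send restraints yet. First, extract each construct with chloroform and methanol, alongside a buffer blank, and look for phosphatidylethanolamine, phosphatidylglycerol and cardiolipin by mass spectrometry. Second, if they are there, wash the resin-bound protein with CHAPS, dialyse, confirm that the lipid is gone and the octamers are intact, and image again. Treat the bumps as protein only if they persist in lipid-free material at a fixed, domain-sized volume.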